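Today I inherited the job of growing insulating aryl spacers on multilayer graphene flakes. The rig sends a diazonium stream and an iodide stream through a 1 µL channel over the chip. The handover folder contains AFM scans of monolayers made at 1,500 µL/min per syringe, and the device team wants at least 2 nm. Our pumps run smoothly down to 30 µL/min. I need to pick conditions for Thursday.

My instinct is to use the lowest setting, but that could give me a monolayer again. Making radicals also makes iodine, which apparently mops them up when liquid lingers. I need the flow that leaves the most radicals alive at the surface.

Volume over total flow gives 0.2 seconds at 150 µL/min per syringe. That residence time is only a rough guide for this rig, so I'll compare heights after equal runs at 75, 150 and 300. Then I'll fix the best flow and lengthen the exposure until I reach 2 nm.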